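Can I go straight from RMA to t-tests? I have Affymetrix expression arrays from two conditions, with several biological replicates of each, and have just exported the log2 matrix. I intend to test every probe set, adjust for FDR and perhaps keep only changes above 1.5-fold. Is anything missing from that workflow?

Yes, you need M-versus-A plots of that matrix. RMA may leave intensity-dependent skew, especially with unequal up- and down-regulation, and this can generate most of your small significant changes. Your cutoff would hide many of them, but their low p-values would still make the FDR adjustment optimistic for the rest.

Plot the difference of condition means against their average. Then, for each array x, plot M = x − r against A = (x + r)/2, where r averages the middle half of each probe set's values. If lowess trends sit on zero, carry on. If they slope or curve, correct them first.

Remove the controls, leaving N rows. In each of four passes, rank the remaining rows within arrays and eliminate the (N − 5000)/4 with the greatest rank variance across all arrays. Fit each array's lowess curve f(A), with span 0.25, to those final 5,000 rows alone, because an all-gene fit can absorb real biology. Interpolate to all rows and test x − f(A).

This assumes plenty of unchanged genes at all intensities. Validation against known truth is limited, so verify that your plots flatten and your replicates tighten.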